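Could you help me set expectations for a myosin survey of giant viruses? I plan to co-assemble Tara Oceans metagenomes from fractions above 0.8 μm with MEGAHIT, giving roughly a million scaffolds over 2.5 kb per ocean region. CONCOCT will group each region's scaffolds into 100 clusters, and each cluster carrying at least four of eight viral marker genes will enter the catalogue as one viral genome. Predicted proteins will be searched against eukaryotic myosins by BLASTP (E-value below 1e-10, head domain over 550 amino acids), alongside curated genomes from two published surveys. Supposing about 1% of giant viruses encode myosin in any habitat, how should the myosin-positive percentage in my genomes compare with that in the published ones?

If both catalogues held individual viral genomes, both should come out near 1%. The question is whether your clusters will be individual genomes, since fractions above 0.8 μm are rich in eukaryotic plankton, most of which carry several myosin genes.

A million scaffolds divided among 100 clusters gives an average of 10,000 scaffolds each. At a minimum of 2.5 kb per scaffold, that is at least 25 Mb per cluster, whereas giant virus genomes run from a few hundred kilobases to about 2.5 Mb. Cluster sizes will vary, but a typical one will be tens to hundreds of viral genomes in length and will mix many organisms, with much of the sequence being cellular.

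Requiring four of eight markers shows that a cluster contains viral DNA, but says nothing about the rest of it. One virus accompanied by 20 Mb of algal sequence would pass. The BLASTP search cannot separate them either, because a real eukaryotic myosin is an excellent match to your queries. Introns and fragmented genes will keep some hits below 550 amino acids, but a head of that length needs only about 1.7 kb of coding sequence, and one surviving gene makes the whole cluster positive.

Treat the 100 clusters as a first partition. Refine each into individual genomes using coverage and composition, check genome size and the copy number of single-copy markers, and remove cellular scaffolds. Then count a myosin as viral only when it lies on a scaffold with convincing viral genes around it, ideally with reads supporting the linkage.

As planned, your myosin-positive percentage should be far above the roughly 1% in the curated genomes, plausibly tens of percent, although the exact figure cannot be predicted. The excess would come from plankton myosins binned with viruses and would not indicate real enrichment.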